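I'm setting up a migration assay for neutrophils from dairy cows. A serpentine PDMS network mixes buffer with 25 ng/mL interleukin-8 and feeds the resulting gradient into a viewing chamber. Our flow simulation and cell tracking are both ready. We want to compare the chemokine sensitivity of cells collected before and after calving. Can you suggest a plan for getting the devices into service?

Start by protecting the mixer, where chemokine can stick and leave the real gradient below your simulated one.

1. Prepare the MPC polymer Lipidure-CM5206 at 0.5 wt% in a fume hood, using 143 mg with 2 mL absolute ethanol and 18 mL chloroform. **Keep the chloroform in the recipe.** Avoiding swelling by using only ethanol can leave the mixer as sticky as before. Swelling is probably what fastens the polymer into PDMS, letting the blocking endure ethanol cleaning and sterilising heat.
2. After bonding, load and withdraw the solution through PTFE tubing with a glass syringe. Practise short exposures on a sacrificial device, inspecting its shape and seams. Leave the surface where neutrophils crawl uncoated.
3. Evaporate the solvent until the original dimensions return and successive weighings agree. Then sterilise and rinse with buffer.
4. Feed 25 ng/mL interleukin-8 into both inlets and measure how much emerges. The treatment has only narrow support, from albumin, so confirm recovery now and whenever you recondition a device.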